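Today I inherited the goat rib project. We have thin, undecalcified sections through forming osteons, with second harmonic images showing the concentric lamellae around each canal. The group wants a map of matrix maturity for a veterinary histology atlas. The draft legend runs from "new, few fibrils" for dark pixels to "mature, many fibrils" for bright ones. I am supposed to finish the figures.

I need to know where the mineral is before I color anything. Deep osteoid has sparse fibrils, yet here it should be brighter than the mature bone around it, perhaps because mineral attenuates the signal. Our legend would call that young matrix the oldest.

I will map calcium and phosphorus on each imaged section and overlay the maps by matching lacunae. The next slice would differ too much for such a narrow ring. Bordering matrix with signal but little mineral becomes provisional deep osteoid. Support for this pattern is slim, so I will check whether our goats follow it.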